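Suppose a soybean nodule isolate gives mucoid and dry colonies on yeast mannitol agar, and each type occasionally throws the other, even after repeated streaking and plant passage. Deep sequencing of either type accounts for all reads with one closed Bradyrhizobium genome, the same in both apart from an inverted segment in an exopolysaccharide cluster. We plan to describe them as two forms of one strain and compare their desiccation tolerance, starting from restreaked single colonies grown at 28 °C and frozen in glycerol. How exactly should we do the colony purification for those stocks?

Could these colonies be hiding two organisms? I ask because rhizobial slime can carry a companion through many streakings. But deep sequencing assigns every read from either type to one closed genome. A companion abundant enough to shape the colony should have appeared. A second Bradyrhizobium strain should have left differences across the genome. I see no need for special separation steps.

Why, then, does each form throw the other? A reversible inversion in the exopolysaccharide cluster explains it well, though it has not been proved causal. More streaking cannot remove a switch that the cells carry. It just adds generations in which to flip.

Would switching spoil the comparison? Probably not. It is occasional, so a fresh colony should give a culture dominated by its own form. I also see no reason for growth at 28 °C or glycerol storage to erase the difference.

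So I am fairly confident that ordinary purification is enough. Streak each form on yeast mannitol agar at 28 °C until the types are clear, usually seven to ten days. Pick a well isolated, typical colony without sectors, and restreak it twice from single colonies. Do this for three separate colonies per form to provide replicates. Grow each final colony once in yeast mannitol broth to late exponential phase. Add glycerol to about 20 percent and freeze aliquots at minus 80 °C. Start each desiccation experiment from a fresh aliquot, and score colony types on the plates you already need for viable counts.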